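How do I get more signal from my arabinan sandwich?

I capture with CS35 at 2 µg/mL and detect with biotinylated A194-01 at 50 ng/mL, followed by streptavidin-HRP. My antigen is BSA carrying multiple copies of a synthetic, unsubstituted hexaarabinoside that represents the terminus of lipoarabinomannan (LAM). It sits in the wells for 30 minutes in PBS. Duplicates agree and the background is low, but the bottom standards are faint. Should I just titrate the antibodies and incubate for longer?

Yes, ordinary optimization is the right next step.

With this pair, the antigen itself deserves attention when it is LAM purified from cultures. Many of its arabinan termini carry succinate or other esters that probably hide the epitopes, and mild alkali can lower the concentration needed for saturation by nearly an order of magnitude. Your glycan is synthetic and unsubstituted, so it has no such esters to remove. Base would uncover nothing and could damage the carrier protein. Use the conjugate as supplied.

Set up a checkerboard with CS35 at 2, 5 and 10 µg/mL against A194-01 at 50, 125, 250 and 500 ng/mL. Block with 1% BSA and extend the antigen incubation to 90 minutes at room temperature. Include a blank and a low standard for each combination, keeping the streptavidin-HRP concentration and development time fixed.

Choose the combination that best separates the low standard from its blank. Then run a full twofold dilution series, fit a four-parameter logistic curve, and read the detection limit where it crosses the blank mean plus three standard deviations.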